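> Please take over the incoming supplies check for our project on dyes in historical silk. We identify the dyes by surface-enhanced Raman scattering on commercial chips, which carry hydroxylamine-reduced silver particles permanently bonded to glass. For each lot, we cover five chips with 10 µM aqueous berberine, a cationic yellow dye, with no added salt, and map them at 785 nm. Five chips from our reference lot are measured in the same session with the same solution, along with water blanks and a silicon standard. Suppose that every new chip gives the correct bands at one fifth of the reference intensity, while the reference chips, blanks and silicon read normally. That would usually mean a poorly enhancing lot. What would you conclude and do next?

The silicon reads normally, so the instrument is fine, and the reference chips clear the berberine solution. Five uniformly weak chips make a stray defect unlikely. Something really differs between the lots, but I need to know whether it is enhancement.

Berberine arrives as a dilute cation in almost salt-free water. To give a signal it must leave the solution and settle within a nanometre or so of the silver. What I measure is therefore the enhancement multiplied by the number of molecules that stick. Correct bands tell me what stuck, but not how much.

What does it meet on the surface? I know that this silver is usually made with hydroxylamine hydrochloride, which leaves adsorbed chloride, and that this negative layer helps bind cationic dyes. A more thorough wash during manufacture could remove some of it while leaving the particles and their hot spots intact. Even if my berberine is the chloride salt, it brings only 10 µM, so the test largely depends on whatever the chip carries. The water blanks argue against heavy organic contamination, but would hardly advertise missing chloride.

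Would that change my decision, though? Nothing here points to washing in particular, and whatever the chip carries is part of the product we bought. A surface that holds much less dye and a surface with fewer hot spots both give us less signal under conditions where the reference works. Finding out which it is can be left to the supplier.

What would excuse the lot is a test that itself made good silver look bad. That can happen in a suspension, where a cationic dye without salt controls how the particles aggregate, so the wrong concentration can give poor hot spots. But these particles are permanently bonded to glass. Their spacing was fixed at manufacture, and berberine can neither gather nor disperse them. I therefore have no reason to try another concentration or look for an aggregate band. The reference chips also show that this very solution, in this very session, gives a normal signal on sound chips.

A fivefold loss on all five chips is well beyond ordinary scatter, and tiny samples of historical silk leave us little sensitivity to spare. I would record the lot as poorly enhancing, send the supplier both sets of maps with a request for replacement, and continue our work on the reference lot.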